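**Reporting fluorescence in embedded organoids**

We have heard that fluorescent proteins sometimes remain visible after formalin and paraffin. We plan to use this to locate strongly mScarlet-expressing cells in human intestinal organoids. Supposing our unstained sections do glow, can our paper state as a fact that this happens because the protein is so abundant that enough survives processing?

Strongly expressed reporters can stay fluorescent in paraffin, but the reason is unsettled. Abundance may leave enough working protein to see, or the particular protein or processing could be responsible. A glowing section cannot distinguish these explanations.

The effect is known for mScarlet and TagGFP2 driven by a strong poxviral promoter in vaccinia-infected mouse lung, after two days in formalin. Results differ between laboratories, including near-total loss of well-expressed reporters, so establish it in organoids as follows, treating the conditions as starting values.

1. Cut adjacent sections from known expressing organoids and immunostain one. This reveals cells that direct imaging misses.
2. Prepare reporter-negative organoids alongside the unstained section, because fixed cells and debris can autofluoresce.
3. Warm the unstained slides at roughly 60°C just long enough to melt the wax. Try two 3-minute xylene baths for any residue, testing a spare in case they reduce the signal.
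4. Rehydrate for about 3 minutes apiece in 95% ethanol, 75% ethanol and distilled water to prepare for aqueous mounting.
5. Apply aqueous antifade with DAPI. Blocking and antibodies are unnecessary here, and heat retrieval may extinguish surviving fluorescence.
6. Locate the organoids by DAPI under widefield illumination. Expose the reporter just below saturation and image the negative identically, so that brightness is comparable.
7. Require cell-shaped signal clearly above the negative and consistent with the stain. Objects that also glow green are probably autofluorescent.
8. Use antibodies or frozen sections if many cells are missed. Two blank slides call for rechecking expression and the antibody.
9. After a successful check, image directly to save the overnight incubation. Keep neighboring sections, because dim cells and apparent negatives still need staining.

In the paper, report the fluorescence, processing and controls as you observe and perform them, and offer abundance only as a possible explanation.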